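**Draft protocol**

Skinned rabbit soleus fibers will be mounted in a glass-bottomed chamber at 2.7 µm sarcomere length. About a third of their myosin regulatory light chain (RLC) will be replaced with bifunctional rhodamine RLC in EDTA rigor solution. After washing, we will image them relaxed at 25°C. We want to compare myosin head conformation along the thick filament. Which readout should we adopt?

**Comments**

Your probe arrives from outside, into a structure that is tighter in some places than others. Tight places tend to receive less of anything added. Protein chemists meet this when peroxide links exposed cysteines but leaves buried pairs unbonded, probably because the fold excludes it.

Your tight place is where thick and thin filaments overlap. Heads there may look dim, and you could report a conformational difference that arose during labeling.

In psoas, rigor exchange can put most label per site outside overlap, in the central P-zone. Access apparently matters more than any loosening of RLC on strained heads. Reports differ between labs, and for soleus this is only a suspicion, so test it while taking conformation from orientation.

1. Record sarcomere length during exchange. Halve it and subtract soleus thin-filament length to find how far from the center overlap begins.
2. Measure the point spread function, and compare blurred fits with uniform and zonal label densities.
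3. Collect all four combinations of parallel and perpendicular excitation and emission, and calculate the intensity-normalized order parameter, P2.
4. Fit zonal P2 under both density models, and check that they agree.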